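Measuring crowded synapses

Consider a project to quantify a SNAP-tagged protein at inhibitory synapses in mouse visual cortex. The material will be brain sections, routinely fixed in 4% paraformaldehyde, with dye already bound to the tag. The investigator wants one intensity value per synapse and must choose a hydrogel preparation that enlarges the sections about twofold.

The conventional choice includes softening with protease or hot SDS, which adds a step this task does not require. With the following recipe, mouse brain doubles in size unsoftened, without visible cracks.

Sections are anchored for 1 hour in 0.033 mg/ml acryloyl-X in PBS. They are then shaken for 30 minutes on ice in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerization in chambers takes 1 hour at 37°C. Trimmed gels receive three 1-hour washes in pure water and are mounted flat.

Laboratories report differing results, and unsoftened brain in another formulation typically cracks or deforms in water. Because the cause is unknown, the recipe should be kept intact and a spare section imaged before and after expansion. Cracks or uneven landmark spacing call for a review of recipe, fixation and thickness before more tissue is used. When the spare is undamaged, evenly doubled and sufficiently bright, the remainder should be expanded without softening.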